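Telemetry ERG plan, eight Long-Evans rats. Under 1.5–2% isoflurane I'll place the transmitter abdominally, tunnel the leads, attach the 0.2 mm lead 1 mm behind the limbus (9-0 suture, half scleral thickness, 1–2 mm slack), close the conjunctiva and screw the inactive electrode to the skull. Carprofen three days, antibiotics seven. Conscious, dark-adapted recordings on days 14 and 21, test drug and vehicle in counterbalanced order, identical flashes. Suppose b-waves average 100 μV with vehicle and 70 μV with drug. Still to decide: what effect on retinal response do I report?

I'll follow the signal from the flash onward. Light first has to pass the lids and pupil of a conscious rat, so a drug that narrowed either could reduce the response. With bright full-field flashes, though, the b-wave grows slowly with intensity, and losing 30% would take roughly a severalfold loss of light. That would mean marked miosis or eye closure, which nothing here suggests.

Next the retina generates the current, and I wonder whether the stitch could injure it or disturb pressure or perfusion. A half-thickness 9-0 suture doesn't enter or encircle the globe, the slack limits traction, and two weeks allows surgical inflammation to settle. Carprofen and antibiotics have also finished. Any stable injury affects both sessions. To mimic the result, it would have to worsen specifically on drug days, which counterbalancing makes implausible.

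Finally, some current shunts through surrounding tissue, and the transmitter filters what reaches the lead. That can make absolute amplitudes smaller than corneal recordings, but the same fraction should be lost under both treatments. Scarring might alter that fraction between days 14 and 21, but with four rats in each order, even a 20% drift would essentially cancel.

I would report that the drug reduced the dark-adapted b-wave amplitude by 30% relative to vehicle in conscious rats, from 100 to 70 μV, with the confidence interval for the 30 μV within-rat difference.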